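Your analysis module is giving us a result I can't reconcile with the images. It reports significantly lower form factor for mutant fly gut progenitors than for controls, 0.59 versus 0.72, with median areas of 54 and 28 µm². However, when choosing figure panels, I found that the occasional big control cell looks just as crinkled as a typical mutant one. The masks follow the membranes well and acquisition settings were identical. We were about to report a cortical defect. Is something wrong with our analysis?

Your measurements are probably fine, but the comparison is confounded by size. The mutant cells have nearly twice the area, and your big control cells suggest that form factor falls with size regardless of genotype. I would hold off on reporting a cortical defect.

Form factor is mathematically independent of scale, but real cells often aren't. Larger progenitors are frequently enteroblasts, which are naturally more irregular as they squeeze between neighbours. Also, at a fixed pixel size, you resolve more boundary detail in a large cell, while small ones look rounder. Accurate masks and identical settings prevent neither effect.

You can check with the data you have. Export the per-cell results and plot form factor against log area for both genotypes. Compare them within the size range they share, either in area bins or with a mixed model containing log area and genotype, with gut as a random effect. Count guts as your replicates, and avoid extrapolating beyond the largest controls.

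If both genotypes follow one curve, report that mutant progenitors are enlarged, with the shape expected for their size. If mutants sit lower at the same area, you have a shape difference beyond size, and that adjusted difference is the one to quote. Calling it cortical would still need direct evidence, such as altered F-actin, phospho-myosin or phospho-Moesin staining.

If big controls are too rare, image more control guts, keeping any deliberately selected cells out of your overall medians. Delta and a Su(H) reporter, together with nuclear size, will show whether the mutant simply has more enteroblasts or polyploid cells. For the figure, show the scatter plot beside size-matched cells from each genotype.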